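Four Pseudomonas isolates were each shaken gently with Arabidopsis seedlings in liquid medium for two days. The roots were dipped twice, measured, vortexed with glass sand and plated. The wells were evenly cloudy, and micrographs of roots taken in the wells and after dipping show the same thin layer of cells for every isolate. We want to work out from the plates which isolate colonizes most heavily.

A hasty ranking would shortchange any strain whose thick, clumpy biofilm fell off during dipping. Cells harvested equal cells originally on the root minus cells shed, so unequal shedding can reverse the order. That would call for also measuring spread to a sterile seedling.

Here, the same thin layer appears before and after dipping. The shed term is therefore negligible, and the harvest represents the original load. Scale up as usual: CFU/mm = colonies × dilution factor × suspension volume ÷ (plated volume × root length in mm). Rank the isolates by mean log CFU/mm.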